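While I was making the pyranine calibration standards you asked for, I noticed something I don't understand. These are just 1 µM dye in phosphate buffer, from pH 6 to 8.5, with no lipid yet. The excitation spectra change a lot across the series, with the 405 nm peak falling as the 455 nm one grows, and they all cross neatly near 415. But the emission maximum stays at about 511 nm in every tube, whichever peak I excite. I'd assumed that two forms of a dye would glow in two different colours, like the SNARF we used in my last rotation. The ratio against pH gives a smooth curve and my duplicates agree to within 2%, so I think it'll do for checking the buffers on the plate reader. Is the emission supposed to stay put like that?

Yes, the emission is supposed to stay put, and your standards are behaving just as they should.

Pyranine has a ground-state pKa of about 7.3, so your series shifts it from the protonated form, absorbing at 405 nm, to the deprotonated form, absorbing at 455 nm. Once excited, though, it becomes a much stronger acid, with a pKa near 1. The protonated form hands its proton to water in about 100 ps, while fluorescence takes about 5 ns, so nearly all the light comes from the deprotonated form whichever one you excite. SNARF's two forms largely keep their protonation states while excited, hence its two colours. You may see a faint band near 440 nm when exciting at 405, from the few pyranine molecules that emit while still protonated.

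Go ahead with the plate reader, collecting at about 510 nm and taking the 455/405 excitation ratio. Run your standards on the same plate with a buffer blank, since the ratio depends on the instrument, and keep the gains fixed. Match the salt concentration and temperature roughly to the buffers you're checking, because the apparent pKa shifts, particularly with ionic strength. The readings will be most reliable between about pH 6.5 and 8, and your 415 nm crossing gives a handy pH-independent check that every well received the same amount of dye.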